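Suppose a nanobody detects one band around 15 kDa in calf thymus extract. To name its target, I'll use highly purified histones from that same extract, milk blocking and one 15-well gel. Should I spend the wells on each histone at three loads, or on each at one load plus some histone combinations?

The usual worry, that standards lack native modifications, hardly applies when they come from the extract itself.

What matters more is that your first option tests only dismantled parts. A binding site can depend on adjacent material for extra contacts or for its shape, and weakens when that is taken away. In one antitrypsin variant, a fucose sugar stops favouring elastase binding once the sugar chains' ends are clipped, probably because it acts through them.

Purification similarly takes away each histone's partner. All three loads could be blank, and you might blame an unrelated protein.

Choose the combinations. A lone band after SDS doesn't show that one chain carries the epitope, since a nanobody can give one while needing H2A and H2B together, probably rejoined on the blot. Run singles in the order H2A, H3, H2B, H4, so that spillover can't unite partners. Add both natural pairs and all four, at 0.5–1 µg per histone. If only mixtures respond, test whether soluble partner restores signal to a singly blotted histone, and whether ELISA also favours the complex.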